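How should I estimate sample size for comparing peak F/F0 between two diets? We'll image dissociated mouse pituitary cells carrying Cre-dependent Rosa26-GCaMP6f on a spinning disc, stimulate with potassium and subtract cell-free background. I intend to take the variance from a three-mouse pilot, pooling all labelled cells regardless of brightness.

That pools ratios whose denominators may contain different shares of native light, which distorts any probe's reading. Tissue-matrix gels suffer a related problem: their own glow fades during crosslinking, understating the reaction's fluorescence. Your cells' autofluorescence could compress faint cells' responses, so you'd mistake labelling differences for biological variance.

F/F0 can fail to cancel expression. Chromaffin cells labelled with patchy TH-Cre, even using Rosa26, give about sevenfold smaller ratios when barely fluorescent, with normal kinetics, probably from autofluorescence. Sox10-Cre is more uniform there, but your driver needs checking. Plot pilot peaks against baseline and compare half-widths. If dim cells have small but normally timed responses, suspect expression, stain for GFP, and estimate between-mouse variance separately for each brightness group.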